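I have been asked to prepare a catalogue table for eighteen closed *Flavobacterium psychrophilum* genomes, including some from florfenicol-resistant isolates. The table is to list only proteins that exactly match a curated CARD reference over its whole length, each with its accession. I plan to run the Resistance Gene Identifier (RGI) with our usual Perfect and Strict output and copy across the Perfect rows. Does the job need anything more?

RGI produces its categories by aligning predicted proteins with CARD references. An identical, full-length match is Perfect, an inexact match that passes the gene's bitscore cutoff is Strict, and one below the cutoff is Loose.

That last boundary would worry me if I were declaring genes absent. The 2023–2024 online RGI puts a complete floR variant from this species in Loose despite 99% identity, so it drops out of ordinary output unless nudged to Strict. For a presence survey I would test our settings on a known carrier and, if they missed it, try reviewing Loose hits by identity and coverage alongside ResFinder.

My table, though, admits only exact matches. A protein at 99% identity fails that requirement whichever side of the cutoff it lands on, and every protein that meets it will be Perfect. Searching the Loose hits could not add an eligible row.

I will run the usual settings, copy the Perfect rows and head the table "Exact matches to CARD reference proteins", giving the database version.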